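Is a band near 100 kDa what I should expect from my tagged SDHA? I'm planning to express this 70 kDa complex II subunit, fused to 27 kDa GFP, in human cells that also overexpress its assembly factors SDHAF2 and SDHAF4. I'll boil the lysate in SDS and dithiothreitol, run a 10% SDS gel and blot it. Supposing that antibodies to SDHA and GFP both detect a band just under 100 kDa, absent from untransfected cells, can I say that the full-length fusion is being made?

Best answer: Yes. Add 70 and 27 to get 97 kDa, and compare your band with the ordinary prestained markers.

Those protein names might make some readers hesitate, because adding masses can mislead on native gels, where complexes stay together. With purified human proteins on a 10% native gel, the roughly 100 kDa assembly of SDHA, SDHAF2 and SDHAF4 appears around 150 kDa, and SDHAF4 alone gives a series of oligomer bands, one close to 100 kDa. Not every lab sees that pattern, so people doing native work need to check theirs against purified proteins and test binding separately.

You, however, are boiling the sample in SDS with a reducing agent. That treatment unfolds the proteins and pulls the assembly factors off SDHA, so they cannot carry it to another position. GFP stays attached because it is part of the same polypeptide. You are estimating the size of one denatured chain, which is exactly what SDS markers are for.

Label the band as full-length SDHA–GFP and carry on with your experiment.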